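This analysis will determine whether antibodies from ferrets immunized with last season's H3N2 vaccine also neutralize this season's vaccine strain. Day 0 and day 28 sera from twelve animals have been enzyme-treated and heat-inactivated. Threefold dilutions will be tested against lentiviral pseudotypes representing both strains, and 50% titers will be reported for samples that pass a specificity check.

The specificity check will provisionally use RdPro, an RD114-derived envelope. VSV-G, although equally suitable for mouse samples, can be blocked nonspecifically by ferret serum after receptor-destroying enzyme and heating, which would cause needless exclusions.

Because this rests on sparse evidence, several sera from each day will first be titrated against both envelopes under final assay conditions. An envelope will qualify if background-corrected infectivity remains within the scatter of no-serum replicates and shows no concentration trend. Exclusion rules will be fixed only afterward, and any additional species will require its own qualification.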